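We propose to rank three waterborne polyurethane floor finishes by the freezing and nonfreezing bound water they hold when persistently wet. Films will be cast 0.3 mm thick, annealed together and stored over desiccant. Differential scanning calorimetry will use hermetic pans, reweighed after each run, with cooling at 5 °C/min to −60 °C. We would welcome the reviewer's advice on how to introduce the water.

Most readers will ask about evaporation during the scan, but sealing and reweighing the pans covers that. My concern is that the specimens start in one state and must reach another before the measurement means anything. Whenever such a change is given a fixed allowance of time, a sample that responds slowly can pass for one that hardly responds at all. Cancer pharmacologists meet this with carboplatin: sensitive and resistant cells can look alike after three days, probably because the doomed ones have not yet died.

Here the slow change would be water entering a desiccated film, and the allowance ends when you scan. Any water still outside will freeze as free water, so bound water would come out low, and you might rank the finishes by speed of entry while believing you had ranked capacity.

Dried acrylic latex films sealed with water and scanned promptly can show no freezing bound water, and roughly 15–50% less total bound water than after a week's immersion, despite thermal cycling. Slow penetration is the probable reason. For polyurethanes this is only a suspicion, so please build in a check. Weigh dry pieces, immerse them in excess deionized water for seven days, and weigh companions daily, continuing if they are still gaining. Then seal the soaked pieces, heat, cool and heat, and quantify the next cooling scan. For each finish, also run a piece wetted only in the pan, which should show less bound water if the suspicion is right. Base the ranking on the soaked films.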